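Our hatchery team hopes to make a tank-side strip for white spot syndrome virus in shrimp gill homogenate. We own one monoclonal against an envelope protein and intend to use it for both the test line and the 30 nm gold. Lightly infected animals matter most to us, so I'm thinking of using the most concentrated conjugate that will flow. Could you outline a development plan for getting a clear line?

Let a weak positive choose your dose, because the most concentrated conjugate may give a poorer line. Lumpy skin disease virus strips that rely on one monoclonal lose intensity with extra gold or extra antibody per particle. Other laboratories see either losses or gains with their targets, so treat this plan as a starting point for shrimp.

First, determine how little antibody keeps your gold stable in salt. Coat batches with 0.5, 1, 1.5 and 2 times that quantity, and check their spectra for aggregation, particularly the lowest.

Next, run each at optical densities of 0.5, 1, 2, 4 and 8, never altering the volume. Use duplicates of negative gill homogenate and weakly positive homogenate.

Meanwhile, try to obtain an antibody to a nonoverlapping epitope. Use the resulting pair if it leaves negatives clean, and give it the same titration, since pairs can also favor lighter coating.

Pick the combination with the darkest weak-positive line and no line on negatives, confirm it on serial antigen dilutions, and take that recipe to the hatchery.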